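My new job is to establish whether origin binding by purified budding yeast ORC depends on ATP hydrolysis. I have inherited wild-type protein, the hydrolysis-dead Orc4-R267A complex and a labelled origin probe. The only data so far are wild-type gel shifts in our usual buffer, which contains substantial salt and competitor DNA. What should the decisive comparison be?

I need to suppress hydrolysis while leaving binding intact, and R267A cannot promise that. Its footprints look normal under gentle conditions, but at 150 mM KCl and 0.3 mg/ml competitor its gel shift gains nothing from ATP, whereas wild type gains about sevenfold. I would mistake that defect for a need for hydrolysis.

Instead I will give wild-type ORC either ATP or ATPγS, include an apyrase-treated control without nucleotide, and compare shifted/(shifted + free) below saturation. I expect similar binding with both nucleotides. Because ATPγS is slowly hydrolysed, long incubations will need a turnover check.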